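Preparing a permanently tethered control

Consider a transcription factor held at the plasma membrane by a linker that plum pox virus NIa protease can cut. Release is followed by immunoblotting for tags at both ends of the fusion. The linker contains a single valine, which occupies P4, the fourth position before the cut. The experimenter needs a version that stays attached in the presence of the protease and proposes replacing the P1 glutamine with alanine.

The proposal is sound. An alanine at P1 becomes a concern when P5 is also valine, because the pair may act as P1′ and P4 for cleavage one residue upstream. Such sites call for alanine at both P2 and P1. Here, however, moving the cut one or two residues in either direction takes the linker's sole valine out of P4, so no alternative register fits. The experimenter should make the single substitution and confirm that neither tag reveals fragments with active protease, using inactive protease for comparison.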